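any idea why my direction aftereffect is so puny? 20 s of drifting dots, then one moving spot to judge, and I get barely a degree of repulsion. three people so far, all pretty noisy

My first suspect is the single spot. Its path gives away its direction through position and orientation cues that largely escape motion adaptation. Try a patch of limited-lifetime dots for 200 to 400 ms, matching the adaptor's location and speed, with steady fixation.

Check the angle too. Repulsion peaks when adaptor and test are about 30 to 40 degrees apart, and vanishes when they're aligned. If the 20 seconds comes only once, add 5-second top-ups before each trial and keep the gap under half a second.

Try spot versus patch on yourself, adapting 30 degrees either side of vertical in separate blocks and halving the difference to cancel bias. The patch should give several degrees or more. If it doesn't, check your sign coding and whether your eyes are following the dots.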